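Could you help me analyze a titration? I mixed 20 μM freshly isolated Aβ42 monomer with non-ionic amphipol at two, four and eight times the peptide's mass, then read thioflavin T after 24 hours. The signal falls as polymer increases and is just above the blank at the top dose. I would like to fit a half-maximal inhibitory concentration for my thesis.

The usual approach is to normalize to untreated peptide and fit a dose-response curve, but that assumes fibrils glow equally at every dose. Aβ42 monomer can produce plentiful, barely fluorescent fibrils in this amphipol, possibly because bound polymer keeps dye out. Your curve might describe lost dye access.

Start with electron microscopy of the top dose, the untreated control and polymer alone, all at 24 hours. Apply roughly 15 μM peptide to glow-discharged carbon grids for one minute, stain with 0.75% uranyl formate, and survey several fields. Support for this artifact is limited and qualitative, so your images matter.

For a fibril-free comparison, form oligomers in dodecyl phosphocholine, add amphipol, and remove detergent with adsorbent beads. That preparation should also read near blank, which is why fluorescence cannot settle the question.

If your top dose contains many fibrils, abandon the fluorescence fit. Centrifuge each dose and plot the sedimented fraction, 1 − (supernatant concentration / total concentration). Claim inhibition only if independent measurements support it.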